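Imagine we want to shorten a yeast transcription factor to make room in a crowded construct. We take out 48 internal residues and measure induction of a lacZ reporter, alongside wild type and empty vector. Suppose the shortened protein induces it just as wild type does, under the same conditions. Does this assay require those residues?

Now, when does a big deletion mislead you? It does so when activity vanishes and you credit the missing piece, although the activity may belong to an intact segment beside it. That is when you need finer deletions, fragments and replacements.

But our protein still induces the reporter. There is no loss to misassign, and we have direct evidence that it does the job without those residues. So take the ordinary reading, and write that the region is dispensable for induction in this assay.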